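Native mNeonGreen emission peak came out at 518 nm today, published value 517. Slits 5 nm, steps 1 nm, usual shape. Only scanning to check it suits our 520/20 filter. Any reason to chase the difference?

No, 518 nm is in good agreement with 517 nm. The difference is a single scan step, and ordinary wavelength calibration, detector response or noise on the rounded peak can each shift the maximum that much. The usual shape is further reassurance.

Your 520/20 filter passes roughly 510 to 530 nm, so the peak sits comfortably inside it either way. Just make sure your excitation band and dichroic suit that 510 nm edge, since exciting right at mNeonGreen's 506 nm maximum can leak light into the detector. A 488 nm line or a standard 470/40 excitation filter works well. Go ahead and use the filter.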